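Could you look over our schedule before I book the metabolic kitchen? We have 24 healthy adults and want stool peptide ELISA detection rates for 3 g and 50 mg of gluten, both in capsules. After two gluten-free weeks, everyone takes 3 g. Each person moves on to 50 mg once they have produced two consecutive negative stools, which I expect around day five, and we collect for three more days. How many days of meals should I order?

Reverse the doses before you order. Two negatives can be just a pause in excretion. Gram doses can resurface after several clear days, even beyond a week, and the readings look like those from 50 mg. Your small dose would get credit for them.

Keep the two-week run-in and confirm negative stools at its end. Give 50 mg on day 0 and 3 g on day 4, then collect through at least day 12. That means about four weeks of meals altogether. Mix each bowel movement thoroughly and test duplicate portions, with urine tests to help flag dietary slips.

Time every positive from both capsules. Use 0.5–3 days for the small dose and 0.5 to at least 8 for the large one. These limits are thinly supported, and the second is borrowed from 2 g.

If 3 g must come first, wait about two weeks and also require negatives. That gap is unproven, so give a subgroup an empty second capsule and sample them identically. Treat anyone whose only positives fit both windows as indeterminate, and report rates counting them each way.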